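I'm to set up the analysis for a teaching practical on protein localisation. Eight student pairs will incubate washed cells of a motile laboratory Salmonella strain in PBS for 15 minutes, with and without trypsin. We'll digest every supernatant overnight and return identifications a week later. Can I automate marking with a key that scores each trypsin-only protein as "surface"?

That key presumes that live cells contribute the same background whether treated or not. Yet treatment can affect what they give up, or what we retrieve, so a difference needn't come from the intended target.

In this practical, soluble exported FlgM is likely to accompany flagellin after shaving and be scant or missing in controls. The reason is unresolved. My script would reward calling it a surface protein and penalise the student who correctly called it secreted.

The key must reflect that trypsin-only detection doesn't establish location. I'll give it a lookup table of surface-anchored, secreted and cytoplasmic proteins, applied before the comparison. Students will assess lysis using ribosomal proteins and elongation factor Tu. For trypsin-only FlgM, full marks will go to "secreted, with protease-dependent recovery".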